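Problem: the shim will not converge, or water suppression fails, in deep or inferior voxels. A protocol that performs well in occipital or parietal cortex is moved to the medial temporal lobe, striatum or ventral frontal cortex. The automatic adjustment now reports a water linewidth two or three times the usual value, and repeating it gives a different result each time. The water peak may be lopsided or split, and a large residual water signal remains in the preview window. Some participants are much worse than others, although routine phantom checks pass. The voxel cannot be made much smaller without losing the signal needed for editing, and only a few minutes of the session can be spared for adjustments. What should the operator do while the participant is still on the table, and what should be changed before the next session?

The likeliest cause is susceptibility from the sinuses and temporal bones, which varies between people and is absent in phantoms. Move or rotate the voxel a few millimetres away from air and bone, keeping its volume. Reset the shim to its default, then run a field map or FASTMAP-type shim with second-order terms, using a shim box barely larger than the voxel. Touch up the linear terms manually, recentre the frequency, and only then recalibrate water suppression.

A split peak that improves with repositioning implicates placement. One that changes between transients suggests movement or breathing, so add padding and resettle the participant. A broad, symmetric striatal peak often reflects iron, which cannot be shimmed out.

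At 3 T, aim for a water linewidth below about 10 Hz, accepting up to 13 Hz. Stable residual water can usually be removed afterwards. If the peak remains split after two attempts, switch to a predefined backup voxel or move on.

Before the next session, pilot placement and shimming on a few volunteers, check that the shim currents are not reaching their limits, and save landmark screenshots. Use VAPOR suppression and frequency updating if available, save individual transients, and screen for dental metal. Schedule spectroscopy before fMRI or diffusion, because gradient heating causes drift that spoils both suppression and editing.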